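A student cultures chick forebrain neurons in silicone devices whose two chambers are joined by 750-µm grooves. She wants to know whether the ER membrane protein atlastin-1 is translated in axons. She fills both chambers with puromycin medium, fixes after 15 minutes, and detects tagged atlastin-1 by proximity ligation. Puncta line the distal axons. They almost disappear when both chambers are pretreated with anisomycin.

**Which feature of her procedure most limits her conclusion?**

She labelled the somatic chamber along with the axons. Puromycin supplied solely to cell bodies can produce puncta beyond such grooves within her pulse. Covering 750 µm in 900 seconds takes 0.83 µm/s, an ordinary speed for fast transport, although spread of the drug is also possible. Her anisomycin control shows that translation was needed, without locating it. She can report new atlastin-1 in axons, but cannot say where it originated.

**How should she redesign the experiment?**

Above all, she should label one side at a time and image both. Pulses must match, the treated chamber must hold less fluid to oppose leakage, and fixation must follow at once.

Axon-only puromycin provides her main measurement, A, which is valid only if the cell bodies remain virtually free of puncta. Soma-only puromycin in sister devices should label the cell bodies strongly, and the axonal signal there is the crossover, S. Axons given anisomycin before axonal puromycin provide the background, B. To test specificity, she should expose only axons to atlastin-1 siRNA for about 24 hours and look for a decrease. Every density is puncta per tubulin-positive axonal area, taken at matched distances from the grooves across independent cultures.

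**How should she interpret the densities?**

Local synthesis is supported by A exceeding B with unlabelled cell bodies, and better supported when A also exceeds S. The ratio (S − B)/(A − B) roughly gauges crossover, and a high value calls for another attempt with a shorter pulse. She should not deduct S from A, because no labelled somata contributed to A. Nor should she assume a standard ratio. The evidence for crossover is narrow, and soluble proteins may show less, so each target needs its own check. Even valid puncta may lie away from the ribosomes that released the chains.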